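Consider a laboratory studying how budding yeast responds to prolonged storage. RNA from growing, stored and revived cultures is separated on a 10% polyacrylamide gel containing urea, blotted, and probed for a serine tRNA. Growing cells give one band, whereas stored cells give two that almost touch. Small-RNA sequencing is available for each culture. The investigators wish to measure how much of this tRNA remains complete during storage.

The order of closely spaced tRNA bands need not follow their length, even in urea. Threonine tRNA from starved Trypanosoma brucei illustrates this: on 8% polyacrylamide with 7 M urea, molecules lacking the three-nucleotide CCA tail run above intact ones. Residual folding may be responsible, but the cause is unproven. Neither order can be assumed for yeast, so the bands must be identified by their 3′ ends.

Deacylate the RNA, ligate an adapter with a splint that pairs with the complete tail, and blot it beside an unligated portion. Only the intact species should shift. Confirm that the other band is trimmed by checking that CCA-adding enzyme moves it to the mature position, in whichever direction that lies. Persistence after mild alkali excludes charging, and failure to bind leader and trailer probes argues against a precursor.

Next, check that tailless reads track the candidate band through growth, storage and revival. When these lines of evidence agree, the complete fraction is intact signal divided by intact plus trimmed signal, with smaller fragments excluded.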